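Labeling chromatin in long-lived pigs

Pigs with a randomly integrated, strongly expressed histone-GFP transgene can develop hind limb lameness, tremor and ataxia at three to five months, severe enough to require euthanasia. You can therefore get uniformly labeled cells and live piglets with the usual CAG promoter and still lose the line. Limited histology suggests mild to moderate axonal degeneration in the brain and spinal cord.

This happens with CAG-driven porcine H2B-eGFP combined with interferon-β matrix attachment regions and PGK-puro. The disease is inherited and comes from the construct, rather than from cloning or a particular insertion site. Excess fusion protein may damage neurons, but the attachment regions or selection cassette could instead be responsible.

Knock IRES-H2B-eGFP into the 3′ untranslated region of one beta-actin (ACTB) allele, omitting CAG and those extra elements. Use Cas9 and 1 kb homology arms, preserving the stop codon and native polyadenylation signal. This gives fertile pigs with labeled nuclei across tissues and no such disease through at least two years. Expect cultured cells to be about half as bright as with CAG, which is enough for live chromosome imaging. Safety in homozygotes isn't established.

One workable recipe is to nucleofect 5 × 10^5 fetal fibroblasts with 500 ng of Cas9/guide plasmid and 500 ng of circular donor lacking the guide target. Sort fluorescent cells at 96 hours and plate 100 per 100 mm dish. Confirm both junctions and the remaining wild-type allele by PCR before nuclear transfer.

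The same toxicity and timing shouldn't be assumed for other constructs or species, and established H2B-eGFP mouse lines exist. Nor is halving brightness a general safety rule. In any animal, however, early checks cannot exclude late disease. For long-lived large animals, default to a targeted single-copy design with just enough signal, and follow founders into adulthood before expanding the herd.

For an existing pig line, have someone blind to genotype score gait and tremor in carriers and co-housed non-carriers until about 12 months. If only carriers are affected, pause breeding, examine brain, spinal cord and muscle, and switch designs. If both groups are affected, investigate diet, infection and housing. Recheck after any dose increase, including homozygosity.

CAG-H2B-eGFP remains appropriate for short-term labeling of cultured fibroblasts or mesenchymal cells, and early screening is still the right way to confirm uniform nuclear signal. Keep an existing line that has a healthy adult record. For a new H2B-eGFP pig line that must reach adulthood, use the heterozygous ACTB knock-in.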